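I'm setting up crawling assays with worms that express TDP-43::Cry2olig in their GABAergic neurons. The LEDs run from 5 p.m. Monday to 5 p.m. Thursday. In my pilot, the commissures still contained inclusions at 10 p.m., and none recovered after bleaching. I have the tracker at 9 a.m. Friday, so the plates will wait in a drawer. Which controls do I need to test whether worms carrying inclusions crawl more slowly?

The most useful change is to run the LEDs from 9 a.m. Tuesday to 9 a.m. Friday. Your current plan leaves sixteen dark hours, after which you should expect mostly nuclear fluorescence and few neurite inclusions. They can look frozen by photobleaching through hour six and still disperse near hour twelve, because a short recording misses slow loss. Friday would become a recovery experiment, with any slowness possibly reflecting earlier injury.

Start tracking at switch-off, finish within six hours, and image siblings during the run. Compare against the same strain kept dark, since the fusion itself impairs movement, and include illuminated Cry2olig-only worms.

Not every lab sees the same persistence, so measure yours before allowing a longer gap. Mount fresh animals from each group at 0, 1, 6, 12, 16 and 24 hours, and count inclusions along 20 micrometers from the soma. At each time, subtract the age-matched dark mean from the illuminated mean, then divide by that difference at time zero. Track only while this fraction stays near one.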